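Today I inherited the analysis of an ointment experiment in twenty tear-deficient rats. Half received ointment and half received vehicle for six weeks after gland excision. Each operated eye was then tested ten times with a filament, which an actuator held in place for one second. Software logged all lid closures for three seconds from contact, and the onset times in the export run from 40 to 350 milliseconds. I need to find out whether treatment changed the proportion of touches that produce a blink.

My first question is what a positive trial contains. Tear-deficient rats, particularly about a week after surgery, can blink little while a filament presses and often just after it leaves. When that happens, counting both kinds together can make a less responsive eye appear more sensitive, and each kind needs its own score.

Here the actuator withdrew at 1,000 milliseconds, and the latest closure began at 350. Logging continued for two seconds after withdrawal and picked up nothing. These eyes did not blink on release, so splitting the trials into more categories would give me the same answer as the usual count.

I will mark a trial positive if it contains a blink and calculate 100 × positive trials / valid trials for each rat. I will make the routine check that vehicle animals sit far enough from zero and 100% for a change to show. Then I will compare the ten treated rats with the ten vehicle rats and report the difference in response rate with a confidence interval.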